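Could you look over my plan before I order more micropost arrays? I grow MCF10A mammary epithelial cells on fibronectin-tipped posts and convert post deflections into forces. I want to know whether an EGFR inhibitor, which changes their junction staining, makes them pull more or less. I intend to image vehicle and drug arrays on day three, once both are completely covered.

Order enough for a second coverage. Untreated epithelial traction can fall nearly threefold between about 80% coverage and closure. If treated cells stay at an intermediate level, they look weaker before closure and stronger afterward, however well you match the groups. Evidence for this reversal is narrow, so test it on your posts.

1. Run vehicle and inhibitor together at about 80% and at full closure, starting with two or three arrays per condition in three independent experiments.
2. Reach those targets by adjusting seeding, keeping culture time and exposure equal. Never count nearly closed fields as closed.
3. Record coverage, cell density and T, the root mean square force on cell-covered posts. Average by array, then by experiment.
4. Calculate E = ln(T_drug / T_vehicle) at each coverage. Report E_closed − E_80 with a confidence interval across experiments.
5. Plot absolute T against coverage and density to see which group moves.

If vehicle falls while treated cells stay flat, with a narrow interval and deflections above noise, report that treated cells lack the drop at closure.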